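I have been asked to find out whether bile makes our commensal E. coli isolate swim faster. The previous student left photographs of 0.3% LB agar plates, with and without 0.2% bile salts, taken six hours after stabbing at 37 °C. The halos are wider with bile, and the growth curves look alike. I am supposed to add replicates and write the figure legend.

I should film these cells in broth and check the gels before adding replicates. Even 0.1% bile salts can soften 0.3% agar, so unchanged swimmers could make wider halos. Matching growth curves cannot exclude that.

The films will count most. I will grow and keep cells with or without bile, then compare motile fraction and speed, meaning path length divided by time.

The evidence for softening is qualitative and limited to one preparation, so I need to test ours. I will pour bile plates with 3.0, 3.5, 4.0 and 4.5 g agar per litre and compare how far identical beads sink in a fixed time at 37 °C, using uninoculated gels. Whichever best matches plain 0.3% agar goes into the assay. Pores may still differ, so I will include neighbouring concentrations in both media.

I can also wash bile-grown and untreated cells, stab both into bile-free plates and read early. That makes the gels identical, although a response could fade once bile is gone.

For now, my legend will say that spreading increased and the cause is unresolved.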